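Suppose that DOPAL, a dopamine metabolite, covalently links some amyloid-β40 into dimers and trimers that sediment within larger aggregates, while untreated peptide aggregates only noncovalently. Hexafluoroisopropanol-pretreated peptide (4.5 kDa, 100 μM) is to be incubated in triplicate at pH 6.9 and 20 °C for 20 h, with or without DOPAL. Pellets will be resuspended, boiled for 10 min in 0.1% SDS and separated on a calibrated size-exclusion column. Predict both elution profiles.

The first thing to check is whether the SDS runs out. Your peptide is 0.45 mg/mL and, at roughly 1.4 g SDS per gram, could bind 0.6 mg/mL of the 1 mg/mL supplied. That suffices at the original volume, especially as only part will sediment, but a large pellet concentrated tenfold would exhaust it. Boiling should release most of this young, noncovalent material, although resistant fibrils could leave a small void peak.

Aggregation may also be slower than you expect. Seed-free Aβ40 at 20 °C can have a lag comparable to 20 hours, so the untreated pellet may be small. That would reduce peak height without creating crosslinked species.

I expect the untreated sample to give mainly one monomer peak, corresponding to 4.5 kDa. The DOPAL sample should give monomer from uncrosslinked peptide plus earlier peaks or shoulders corresponding to dimer and trimer, about 9 and 13.5 kDa, because their covalent links survive boiling. Bound SDS and the extended chains can inflate apparent masses, so assign peaks relative to an identically treated monomer. Resuspend in about the original volume and keep SDS in the running buffer to prevent reassociation.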